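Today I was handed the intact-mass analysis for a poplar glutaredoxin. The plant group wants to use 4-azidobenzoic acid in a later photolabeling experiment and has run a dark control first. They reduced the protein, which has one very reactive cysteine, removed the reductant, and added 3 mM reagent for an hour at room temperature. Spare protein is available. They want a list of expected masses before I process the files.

Keeping the sample dark prevents photolysis, but a reactive thiol can still attack an aryl azide, with no copper or alkyne needed. Listing only the parent could therefore hide modification. Relative to reduced protein, my table needs three entries:

1. Any unmodified protein belongs at 0 Da, though it may not dominate.
2. The sulfenamide forms with loss of nitrogen, so it belongs at 163.13 − 28.01 = +135.12 Da. I do not expect the whole azide to add.
3. Sulfur loss belongs at −32.06 Da, distinct from dehydroalanine at −34.08 Da. My deconvolution window must extend below the parent.

I will run vehicle-only protein and protein blocked before azide exposure. Both new peaks should be absent if they arise from the azide and free thiol. Then I will soften the source. If sulfur loss falls as the adduct rises, fragmentation is likely, and the adduct alone understates modification.

The evidence for these assignments is narrow and comes from a different protein and azide. I will measure the extent here with a time course at 3 mM.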